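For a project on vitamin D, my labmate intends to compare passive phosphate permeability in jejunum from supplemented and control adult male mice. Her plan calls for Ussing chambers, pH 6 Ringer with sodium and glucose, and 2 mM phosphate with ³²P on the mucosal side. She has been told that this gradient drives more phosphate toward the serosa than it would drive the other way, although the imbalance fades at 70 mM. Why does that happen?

She has been told correctly. In this preparation absorption exceeds reverse flux at 2 mM, while at 70 mM both fluxes are much larger and close to each other.

The best bet is that a carrier adds to absorption, and NaPi-IIb is the natural candidate even though the jejunum expresses little of it. With a Km near 50 µM, it would be saturated at 2 mM, but a saturated carrier is still working at full speed. Its fixed contribution would stand out against the modest diffusion at 2 mM and be swamped at a concentration 35 times higher. A different carrier could play the same role, and in unclamped tissue a lumen-negative voltage might also help phosphate across.

As written, her plan would count the excess as leak and give too high a passive permeability. She should instead equilibrate the sheets for 30 minutes in oxygenated Ringer at 37 °C, add about 70 mM NaH₂PO₄ with tracer to the donor side, and take receiver samples at 0, 60, 90 and 120 minutes. Donor specific activity converts the counts to phosphate. The steady rate of accumulation, divided by tissue area and donor concentration, is the permeability. This concentration is beyond what the lumen normally holds, so it will not show what proportion of absorption is passive in vivo.

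Before describing any 2 mM result as paracellular, she should clamp matched sheets to 0 mV, swap the side receiving phosphate and tracer in one, and look for equal fluxes in each treatment group. If absorption stays ahead, sodium removal or a NaPi-IIb inhibitor is worth a try. A closed gap lets her calculate passive permeability from the blocked or reverse flux, whereas a remaining gap limits her to total permeability.

Her question concerns the passive route, so she should compare the groups at 70 mM.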